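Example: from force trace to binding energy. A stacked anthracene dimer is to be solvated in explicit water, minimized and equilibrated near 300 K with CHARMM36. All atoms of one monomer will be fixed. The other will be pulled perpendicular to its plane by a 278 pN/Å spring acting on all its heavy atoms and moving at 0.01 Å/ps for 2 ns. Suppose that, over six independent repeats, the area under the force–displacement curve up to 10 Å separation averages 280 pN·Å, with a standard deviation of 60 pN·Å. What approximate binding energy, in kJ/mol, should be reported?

The conversion comes first. One pN·Å is 10⁻²² J, or 0.0602 kJ/mol, so 280 pN·Å corresponds to 16.9 kJ/mol. The standard deviation is 3.6 kJ/mol and the standard error about 1.5 kJ/mol.

Deformation could inflate this figure if the pull stored several kJ/mol in the molecule. The mean force over roughly 6.5 Å of separation is about 40 pN, with a peak of perhaps 100 pN. Shared among 14 carbons, that is around 7 pN each, against bond stiffnesses of tens of thousands of pN/Å. Even a soft bending mode of roughly 500 pN/Å would store only about 0.6 kJ/mol under the whole peak force, and would return it after separation. Distortion is therefore negligible.

Dissipation depends on whether the pull outruns the solvent. The spring takes 100 ps to move 1 Å, while water rearranges in a few picoseconds and anthracene diffuses that distance in a similar time. At 1 m/s, drag is roughly 2 to 4 pN, contributing about 1 to 2 kJ/mol. The scatter gives a similar rough estimate, since the work variance divided by 2RT is about 2.6 kJ/mol. Dissipation would need to be several times larger to dominate. Nor does the travel run out: the spring moves 20 Å and lags by less than 1 Å, and little attraction remains at 10 Å separation.

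The value to report is about 17 kJ/mol, with a standard deviation of about 4 kJ/mol over six runs, or −17 kJ/mol if expressed as the energy of association. It should be described as a pulling estimate along this separation path, probably high by a few kJ/mol through dissipation. A standard-state binding free energy would additionally require translational and orientational corrections.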